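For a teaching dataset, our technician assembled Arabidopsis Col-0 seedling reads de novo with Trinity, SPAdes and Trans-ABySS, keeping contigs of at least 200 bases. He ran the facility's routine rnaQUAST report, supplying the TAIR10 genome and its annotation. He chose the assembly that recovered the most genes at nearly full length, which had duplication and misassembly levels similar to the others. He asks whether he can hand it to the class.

He should go ahead with the assembly he chose. Extra caution is needed when there is no reference and a read-based score has to stand in for the truth. In that setting, RSEM-EVAL tends to reward completeness while overlooking redundant or wrongly joined contigs, and TransRate tends to reward clean contigs while overlooking broken genes. Relying on either can decide the contest in advance. Reports of that conflict are mixed, so anyone in that position should rank their candidates both ways and check full-length recovery and redundancy separately.

Here, however, the contigs were aligned to a well-annotated genome of the very accession that was sequenced. Assembling de novo does not prevent evaluating against a reference. His report measures gene recovery, duplication and misassembly directly and separately, so no composite score has made a hidden trade-off for him. His choice recovers more whole genes without an evident cost in the other two measures. He does not need two indirect scores to confirm it, and can distribute the assembly together with the report.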